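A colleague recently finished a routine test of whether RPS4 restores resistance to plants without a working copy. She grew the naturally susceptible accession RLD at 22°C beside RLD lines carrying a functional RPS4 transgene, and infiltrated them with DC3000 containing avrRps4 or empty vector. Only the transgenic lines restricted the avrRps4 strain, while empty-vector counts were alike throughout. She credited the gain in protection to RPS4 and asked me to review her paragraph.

Her reading is sound. A 22°C assay can mislead in Columbia, where backup resistance, partly from SNC1, can conceal the absence of RPS4 until plants are grown near 24°C. Her plants are all RLD, which has no functional SNC1, and the parent is plainly susceptible, so nothing is hiding the gene's effect. She can keep her analysis and state the accession and temperature. Because temperature effects are inconsistent between labs, she should check that the parent stays susceptible in her usual repeats. I approved the paragraph.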